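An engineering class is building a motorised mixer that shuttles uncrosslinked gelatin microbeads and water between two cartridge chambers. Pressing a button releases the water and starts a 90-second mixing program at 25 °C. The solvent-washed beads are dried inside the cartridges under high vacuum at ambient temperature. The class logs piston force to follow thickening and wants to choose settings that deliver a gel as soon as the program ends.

Question 1. Why is tuning the motor the wrong place to start?

The cartridge works like a pair of syringes, using shear to join hydrated bead surfaces. High vacuum delays hydration even when nothing is heated. Much of this short program probably passes before bonding is possible, so the force traces reflect the powder's drying history as well as the motor settings.

Question 2. How should the powder be prepared for push-button use?

It should lie thinly spread in ventilated air for 24 hours at atmospheric pressure, 25 °C and approximately 25% relative humidity. Its mass should be stable, and a sample should take up a 20 µL water droplet in roughly a second. The cartridges should then be filled and sealed without vacuum.

Question 3. Can the existing cartridges be used?

Yes, provided the water is admitted an hour before the motor starts. Evidence beyond one gelatin is lacking, so the class should compare three delayed starts with three immediate ones, at equal cycles, bead size and air content. Stiffer gels after waiting would show that hydration was limiting.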